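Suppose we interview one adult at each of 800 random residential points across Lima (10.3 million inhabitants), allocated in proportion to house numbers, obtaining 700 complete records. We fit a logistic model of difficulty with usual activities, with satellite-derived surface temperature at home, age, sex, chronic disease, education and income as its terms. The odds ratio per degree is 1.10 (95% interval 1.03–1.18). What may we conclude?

Let's start with how much margin we have. The log odds ratio is about 0.095 and its standard error about 0.035, putting us 2.7 standard errors from zero. The true variance would have to be roughly double our estimate for the interval to reach 1.

Could resemblance between neighbours do that? Spread over roughly 900 square kilometres of built-up city, our 700 respondents are typically several hundred metres from their nearest sampled neighbour, so few share a street. We have sampled no household or block clusters, although people still share districts. With roughly 15 to 30 respondents per district, variance inflation is about one plus the number of fellow respondents, times the residual health correlation, times the temperature correlation. Taking rough values of 0.01 to 0.02 for health after adjustment and 0.7 for temperature, we get 1.1 to 1.4. Even the latter only widens the interval to about 1.01–1.19. Doubling would need a residual correlation of 0.05 to 0.10, which is high once age, disease, education and income are accounted for. Dependence is therefore unlikely to overturn the result.

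Confounding matters more if we want a causal reading. Lima's hotter surfaces tend to lie inland, in less vegetated and often poorer neighbourhoods. Education and income capture some of that, but housing quality and steep access could still contribute. Across an illustrative five-degree contrast, our odds ratio is about 1.6, so these would need substantial effects to explain all of it, though they could readily explain part.

We may conclude that, among the adults this sample represents, hotter home surroundings are associated with more difficulty in usual activities: about 10% higher adjusted odds per degree, plausibly 3% to 18%. This is a cross-sectional association with surface temperature, and it does not establish how much cooling a neighbourhood would help.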